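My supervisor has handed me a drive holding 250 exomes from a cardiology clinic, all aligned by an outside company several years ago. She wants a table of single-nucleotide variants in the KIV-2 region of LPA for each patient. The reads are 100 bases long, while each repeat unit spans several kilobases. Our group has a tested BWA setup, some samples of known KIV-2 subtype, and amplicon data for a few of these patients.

Short reads from KIV-2 fit many copies, and often neighboring kringles, almost equally well. I can pool them on one unit and look for variants in a small fraction of reads, but the first genome alignment determines who enters that pool. Realignment will neither retrieve absent reads nor stop intruders from producing false calls.

My first and largest task is therefore to replace the company's alignment, unless its headers show precisely our pipeline. A claim of BWA equivalence is insufficient. I will get raw reads, or group each entire BAM by name and convert it to paired FASTQ, then map everything genome-wide with our tested aligner, version, options and reference. Skipping this might cost around twenty F1 points. That figure is weakly supported, so I can run a subset both ways, and forgo remapping only if calls match.

Second, I will extract at strict repeat boundaries and keep multimappers, because wider windows admit other kringles.

Third, I need subtypes. In noncarriers, the reference's KIV-2B unit attracts stray reads, yet excluding it harms carriers. I will count LPA reads containing the motif spanning the T allele at position 86 of KIV-3 exon 1. My threshold is the mean plus two standard deviations in known noncarriers sequenced comparably. Patients above it get the whole repeat. For the rest, I omit the first-exon region of KIV-2B, the third copy in transcription direction. The marker is imperfect and established only in Europeans.

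Fourth, I will realign to one unit, call down to about 1%, and score against amplicons by subtype, using F1 = 2TP/(2TP + FP + FN). KIV-2B variants at exon 1 positions 14, 41 and 86 should have similar fractions. Seeing them in nearly everyone would suggest misassigned reads.

My table will not be able to say which copy carries a variant.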